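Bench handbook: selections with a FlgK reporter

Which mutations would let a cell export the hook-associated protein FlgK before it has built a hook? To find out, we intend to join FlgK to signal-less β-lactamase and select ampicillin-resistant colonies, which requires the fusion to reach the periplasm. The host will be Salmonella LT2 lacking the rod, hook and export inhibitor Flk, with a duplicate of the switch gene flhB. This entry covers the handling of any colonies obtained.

Remove fliP from every candidate and check its resistance again before calling it a flagellar mutant. With a FlgM fusion in this Salmonella background, nonflagellar secY mutants can make up roughly half of the colonies chosen by size. That figure may not carry over to FlgK, but any such escape would send you mapping mutations unrelated to the flagellum.

1. Purify and freeze each candidate, because later tests need its exporter intact.
2. Delete fliP in a subculture. FliP forms part of the export pore, so its loss closes the flagellar route.
3. Streak both versions on the selection medium, so that they face identical conditions.
4. If both grow, file the candidate as nonflagellar. Sequence secY and the DNA just upstream of the fusion, since an altered Sec channel or a captured signal peptide could explain the growth.
5. If only the original grows, keep it, because its resistance needs the flagellar exporter. FlgM selections yield mutations in the pore genes fliP, fliQ and fliR, so look beyond switch regulators. Map the mutation and sequence flhBAE and fliE–fliR first.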